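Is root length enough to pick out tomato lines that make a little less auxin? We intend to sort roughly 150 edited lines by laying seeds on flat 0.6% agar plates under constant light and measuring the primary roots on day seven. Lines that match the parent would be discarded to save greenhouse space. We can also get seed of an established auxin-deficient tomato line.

I wouldn't discard anything on that basis. Your test would throw out the equivalent of Arabidopsis wei8-1, a mild auxin biosynthesis mutant whose roots reach about normal length on flat plates in the light. On vertical 1% agar, after darkness followed by light, its roots largely lose their downward course and their meristems degenerate. Wild type remains healthy.

That makes a sensible starting point, though tomato has to earn your trust in a small trial. Put the parent and the established deficient line on 4.33 g/L Murashige and Skoog salts with 10 g/L each of sucrose and agar, pH 6.0. The Arabidopsis schedule is three days at 4 °C, two hours of light, then upright growth at 22 °C for three days in the dark and four in constant light. Divide each root's vertical drop by its length, so that straight down scores one, and inspect propidium iodide-stained tips for degeneration.

If the two lines are easy to tell apart, screen all 150 that way and verify candidates with auxin measurements. Otherwise, keep your lines and adjust the assay first.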